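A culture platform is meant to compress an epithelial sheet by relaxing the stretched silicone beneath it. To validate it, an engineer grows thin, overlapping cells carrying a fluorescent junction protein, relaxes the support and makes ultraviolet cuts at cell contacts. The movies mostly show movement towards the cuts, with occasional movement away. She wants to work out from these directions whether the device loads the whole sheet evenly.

Declaring the loading uneven could blame the device for a laser artefact. Movement reflects everything damaged, damage has depth, and overlapping cells can place nuclei within that depth. Outward movement therefore suggests tension only once nuclear hits are excluded. Label nuclei in a second colour, take stacks before and after firing, cut clear of every nucleus, and score hits blind to direction. Hits are linked to outward movement only by a correlation in fly amnioserosa, so also cut deliberately over nuclei to check these cells. Judge the device from cuts that spared nuclei.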